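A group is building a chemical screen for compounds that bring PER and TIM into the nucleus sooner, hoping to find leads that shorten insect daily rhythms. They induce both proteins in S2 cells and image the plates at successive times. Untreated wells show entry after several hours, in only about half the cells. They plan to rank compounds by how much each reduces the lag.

Entry requires PER/TIM to become ready and importin α1 to transport it. Treating these as sequential gives, roughly:

lag = preparation time + transport time.

Scarce importin enlarges the second term, potentially obscuring compounds that shorten the first. Adding importin should help only if supply is limiting. Therefore, before screening, co-transfect constitutive, full-length importin α1 or empty vector and compare time courses, sampling hourly at first. Earlier or fuller entry means compounds should be compared both with and without supplementation.

Shortages are largely inferred, so test each subline. This importin apparently does not limit fly period, so verify hits in pacemaker neurons.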